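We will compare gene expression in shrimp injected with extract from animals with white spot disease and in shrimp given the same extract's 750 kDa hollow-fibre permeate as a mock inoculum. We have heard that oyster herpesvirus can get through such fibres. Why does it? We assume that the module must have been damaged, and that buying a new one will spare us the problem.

About a twentieth of the OsHV-1 genomes in oyster homogenate cross 750 kDa fibres of one make, and the permeate kills susceptible young oysters on injection. Damage is a conceivable reason, but an intact membrane with some pores wider than its rating suggests is at least as plausible. A new module therefore guarantees nothing, and passage of our shrimp virus needs its own measurement.

We will filter about 10 ml of undiluted extract, return the fractions to the starting volume, and quantify virus in feed, retentate and permeate by qPCR. We will report genomes per shrimp, calculated as concentration times injected volume, since a high percentage removed can conceal a large dose. Susceptible shrimp will then receive permeate, feed or saline. We will follow survival and test survivors by qPCR.

Our starting arrangement will be 750 kDa followed by 500 kDa, which yields a nonlethal permeate with the oyster virus. The expression study will use that permeate as its mock inoculum only if the feed causes disease while permeate recipients stay healthy and uninfected.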